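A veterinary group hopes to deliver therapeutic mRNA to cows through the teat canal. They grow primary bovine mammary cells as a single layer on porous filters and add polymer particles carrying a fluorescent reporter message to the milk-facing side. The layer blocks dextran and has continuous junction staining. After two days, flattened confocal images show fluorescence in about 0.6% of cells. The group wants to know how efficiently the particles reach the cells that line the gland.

**Question 1. Why might 0.6% misrepresent delivery, despite the sound barrier?**

Primary cultures can carry unpolarized cells on top of the lining. Barrier tests miss them because the layer below is complete. These cells are reached first and may take up particles much more readily. If, for example, they formed 4% of the culture and 15% of them lit up, they would explain the entire signal. Flattening a stack hides their height, and counting only the highest cells enriches for them.

**Question 2. How should the group obtain the right figure?**

They should fix cells on the filter, label nuclei, ZO-1 and E-cadherin, and mount with a spacer. In fields chosen beforehand, they should image from the filter to beyond the highest cell, at intervals of no more than 1 µm. With the reporter hidden, they trace the lining, following any local ripples.

The decisive step is viewing each positive from the side, in both XZ and YZ. An integrated cell has its nucleus among its neighbors' and joins their junctional belt. An overlying cell rests above that belt with lining cells beneath it. Uncertain cells and those at gaps or edges form a third group.

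Efficiency is 100 × integrated positives / all integrated cells. They should list overlying cells separately and repeat the calculation with uncertain cells included. Roughly 100 integrated positives give ±20% relative precision, while zero among N cells gives a 95% upper bound near 300/N percent.

**Question 3. If most positives lie on top, has delivery to the lining failed?**

It may still have worked, since epithelia can push out cells after entry while remaining sealed. The group should compare overlying cell numbers on treated and untreated filters, fix some cultures earlier, and search apical rinses for fluorescent cells. Positives seen first within the lining and later above it suggest extrusion, in which case the late count understates entry. Support for the artifact is only qualitative and comes from human tonsil cultures, so these checks must settle the matter for mammary cells.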